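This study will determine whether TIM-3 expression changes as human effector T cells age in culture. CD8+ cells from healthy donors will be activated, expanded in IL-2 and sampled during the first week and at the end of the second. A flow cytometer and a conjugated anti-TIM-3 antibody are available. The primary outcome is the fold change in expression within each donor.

The conventional analysis would compare staining of intact cells. However, older effectors can hold much of their TIM-3 internally, so that signal may drop while total protein climbs.

We will therefore surface-stain, fix and permeabilize two aliquots per harvest, then restain only one with the same conjugate. After matched background subtraction, the once-stained median gives surface signal S, and the restained median gives total signal T. We will report S(late)/S(early) and T(late)/T(early) separately for every donor. Because this paired assay still needs validation, whole-cell immunoblots will check the direction of the total change.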